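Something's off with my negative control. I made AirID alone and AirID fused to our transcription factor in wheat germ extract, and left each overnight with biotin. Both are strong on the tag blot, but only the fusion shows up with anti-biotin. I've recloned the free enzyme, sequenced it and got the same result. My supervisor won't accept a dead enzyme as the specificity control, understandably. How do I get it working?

Your free AirID is probably working already, so I'd stop recloning. Unlike BioID and TurboID, unfused AirID normally gives no detectable self-biotinylation band in wheat germ extract, even overnight. It may lack accessible lysines, though the cause is uncertain, whereas the fusion offers the transcription factor's lysines right beside the active site.

Test whether it labels something else. Add biotin, ATP and an AviTag protein that runs well away from AirID (roughly 35 kDa plus tags), and blot for biotin at the substrate's size. Include the fusion for comparison and extract without AirID as a negative. Labelling above that negative gives your supervisor direct evidence of catalysis, though proximity labelling needs its own test with your fusion and a known partner.

If you have no AviTag protein, try an antibody against the enzyme's tag, which holds an acceptor beside it. Incubate with biotin under your usual conditions, recover the antibody on protein G and probe with streptavidin-HRP for labelled heavy and light chains.

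If only the fusion labels the substrate, compare soluble fractions after a hard spin, since a strong tag band can be aggregated protein. If the free enzyme is insoluble, translate at a lower temperature, and if it is soluble but inactive, move the tag or match the fusion's linker.

Either way, I'd also make AirID fused to an unrelated protein such as GFP, or ideally a binding-defective version of your factor. Used at matched enzyme levels, that is a stronger specificity control, and labelling of the attached protein may provide a built-in activity check.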